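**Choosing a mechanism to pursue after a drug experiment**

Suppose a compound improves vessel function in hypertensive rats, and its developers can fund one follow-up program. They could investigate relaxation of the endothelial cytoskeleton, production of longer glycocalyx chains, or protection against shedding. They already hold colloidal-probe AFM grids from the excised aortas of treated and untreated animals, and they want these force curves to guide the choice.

The decision depends on distinguishing covered sites from bare ones. Uncoated cells commonly stiffen with indentation, and brush fitting converts this into an artificial short length and elevated modulus. A drug that only preserves coverage can thus appear, in overall means or medians, to lengthen chains and soften cells, suggesting two wrong programs.

1. Use randomly sited grids, including curves with no modulus plateau, which may represent bare cells. Workable conditions are 0.5 nN maximum force, points 3 µm apart and a probe 4.5 µm across.

2. Apply F = (16/9)E√R δ^(3/2) just after contact for the shallow modulus and near maximum force for the deep modulus. R denotes probe radius and δ denotes indentation.

3. Convert to separation with the deep fit and its contact position Z₀, using h = Z₀ − Z + d + δ, where d is deflection and piezo position Z rises on approach. Extract tentative length L and grafting density N with F = 50k_BT R N^(3/2) L exp(−2πh/L) for 0.2 < h/L < 0.9.

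4. Divide hundreds of curves by most probable membership in a two-component Gaussian mixture of log L and log deep modulus, choosing the best of many random starts. Accept L, N and the deep modulus for the long, soft, covered class. Accept only the shallow modulus for the short, stiff, bare class.

5. Test this division, which the algorithm produces regardless. Expect spatial patches, covered-site shallow moduli of roughly 0.1–0.5 kPa, and more bare curves with similar cluster centers after partial hyaluronidase digestion.

6. Tabulate each rat's covered fraction, logarithmically averaged covered length and class moduli, and effective coverage (covered fraction times mean covered-site NL).

Greater coverage at unchanged length favors work on shedding, although regrowth could also explain it. Greater covered-site length favors chain synthesis, while lower moduli within a class favor the cytoskeleton. The classification has been only lightly tested, in mice, and "bare" signifies only that no brush was felt. Staining the glycocalyx is a sensible independent check before committing funds.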